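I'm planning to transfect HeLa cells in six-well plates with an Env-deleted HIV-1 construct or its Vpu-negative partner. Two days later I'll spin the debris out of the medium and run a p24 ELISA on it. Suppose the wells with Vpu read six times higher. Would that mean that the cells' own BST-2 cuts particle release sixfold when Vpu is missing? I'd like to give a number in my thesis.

It would mean sixfold more supernatant antigen, which is neither a particle ratio nor a lower bound on one. In HeLa cells, clarified medium gives about 5–8-fold, while pellets can give about 20-fold. Restricted p24 may be less pelletable, or unequal transfection or pellet loss may inflate the gap. Results differ between labs, so check yours. Pellet equal volumes, assay input, pellet and remainder, and confirm that the last two add up to the input. Measure cell-associated p24 to compare total production. If medium and pellet ratios differ, report both with recovery.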